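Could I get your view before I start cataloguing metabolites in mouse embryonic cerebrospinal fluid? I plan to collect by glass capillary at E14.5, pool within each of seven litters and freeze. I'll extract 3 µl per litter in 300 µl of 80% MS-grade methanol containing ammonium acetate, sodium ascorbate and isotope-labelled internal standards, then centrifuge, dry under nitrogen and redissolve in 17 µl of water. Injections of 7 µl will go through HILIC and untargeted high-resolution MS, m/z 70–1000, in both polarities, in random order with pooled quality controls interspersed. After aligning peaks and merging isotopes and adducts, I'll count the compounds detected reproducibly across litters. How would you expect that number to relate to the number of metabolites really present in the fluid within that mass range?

Each injection represents at most about 1.2 µl of cerebrospinal fluid, but also carries the nonvolatile residue from roughly 120 µl of extraction solvent, including additives and anything leached from the tubes. Random noise should largely fail the reproducibility filter. Contaminants will pass it, because they occur in every litter and every pooled control, and no process blank is described. Background commonly supplies a large share of untargeted signals, and with so little dilute fluid it could easily supply most. In-source fragments and salt clusters that survive isotope and adduct merging will inflate the count further.

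In the other direction, many real metabolites will be missed because they are scarce, ionise poorly or coelute with isomers. There is no reason for these losses to balance the false entries.

The count will therefore probably exceed the number of metabolites actually detected, perhaps severalfold as a rough estimate, while omitting much of what is present. It is neither an estimate of the true total nor a lower bound. Several water blanks should be carried from capillary to injection, retaining only signals at least three to five times above blank that also scale with the volume of fluid extracted. After fragments are grouped, the survivors can be reported as putative detected metabolites, with identities confirmed against standards.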